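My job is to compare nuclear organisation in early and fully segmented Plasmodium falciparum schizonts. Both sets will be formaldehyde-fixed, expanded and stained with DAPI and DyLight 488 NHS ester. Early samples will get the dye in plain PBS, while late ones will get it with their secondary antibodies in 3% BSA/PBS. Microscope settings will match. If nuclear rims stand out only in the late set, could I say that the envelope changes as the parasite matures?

The two groups would differ in how the stain is delivered as well as in age. A broad stain's pattern can shift with its carrier solution, and if that solution tracks the groups, a preparation difference will pass for biology. Matching the laser settings cannot undo that.

Here the known shift runs exactly the way of my supposed finding. In plain PBS, this dye emphasises dense structures such as centriolar plaques. With 3% BSA present, it traces the red cell membrane, parasite plasma membrane and nuclear envelope. I don't know why, but I could get that result with no developmental change at all.

I'll stain both stages with 10 µg/mL dye in 3% BSA/PBS for 2.5 hours, and record the diluent with every image. Merely blocking the early gels would not make them comparable. If I want plaques too, I'll stain separate pieces from both stages in plain PBS. To separate nuclei in the segmented schizonts, I'll subtract the BSA-stained NHS channel from DAPI, and I'll validate that step by eye before applying it to the early ones.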